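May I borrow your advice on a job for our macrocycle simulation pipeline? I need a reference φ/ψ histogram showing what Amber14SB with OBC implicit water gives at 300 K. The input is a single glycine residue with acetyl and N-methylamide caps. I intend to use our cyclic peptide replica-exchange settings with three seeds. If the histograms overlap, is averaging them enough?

Yes. Overlapping repeats are deceptive in small cyclic peptides, where closing the ring ties torsions together and every run can stay stuck behind one barrier. Your capped glycine has no ring, and its two backbone torsions cross their low barriers rapidly. You also want this particular model's distribution, which is exactly what those runs sample.

Run your three seeds as planned, leave out the first 10%, and bin φ and ψ from the 300 K frames on a common grid. Normalize each histogram and save their average as your reference.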